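Read hastily, a census of marine microbes caught on a sterilising filter looks like a census of the sea. It isn't, because roughly a tenth of the cells can slip through. These are the smallest kinds, which consequently appear rarer than they are.

DNA recovered on magnetic beads can mislead likewise. Short single strands need more isopropanol to bind than long ones, so with too little they stay in the waste liquid. An initially equal mixture comes back dominated by its longer member.

Each procedure keeps material according to a physical property, and some of the target falls on the wrong side.

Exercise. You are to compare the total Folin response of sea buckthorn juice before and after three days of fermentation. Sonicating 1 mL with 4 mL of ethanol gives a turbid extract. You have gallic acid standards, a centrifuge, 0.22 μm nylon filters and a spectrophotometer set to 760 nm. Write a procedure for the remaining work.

Solution. A turbid liquid must be divided into kept and discarded portions before it can be read. Any target in the discarded portion is then missing from the total. With the microbes and DNA, the loss is in the liquid, whereas here it is probably in the solids. Clearing the extract first gives Folin values about 20–35% lower. The shortfall varies among samples, so it could conceal most of a rise during fermentation.

A finer filter helps with microbes, but more thorough separation is no help here: high-speed centrifugation costs at least as much as filtration. Full marks go to answers that let the solids react before removing them.

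Resuspend each extract before diluting it, and complete the Folin reaction on the turbid aliquot. Filter the reacted mixture and read at once. Treat standards and reagent blanks identically, and stagger the starts so that slow filtration doesn't give some tubes longer to react.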